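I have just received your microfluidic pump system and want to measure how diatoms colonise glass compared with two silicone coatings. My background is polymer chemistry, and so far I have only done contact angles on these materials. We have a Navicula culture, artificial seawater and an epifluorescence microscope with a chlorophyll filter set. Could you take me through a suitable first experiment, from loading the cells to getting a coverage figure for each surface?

Start with a two hour settlement followed by a gentle rinse, using three channels per surface. Coat coverslips thinly, cure them fully and soak them for several days in changes of deionised water to remove leachables, then for a day in seawater. Check that each seals without leaking, and image a cell-free sample for background.

Gently resuspend an actively growing culture, pass it through roughly 50 µm mesh and dilute to about 100,000 cells per ml. Prime with seawater, clear all bubbles because they strip off cells, then load and stop the flow, with the test surface as the floor.

Photograph ten preset positions along each channel at 10x using the chlorophyll filter and a fixed exposure. Rinse for five minutes at about 0.1 Pa and photograph again. For a wide, shallow channel, flow rate is shear stress × width × height² / (6 × viscosity), in SI units. To follow colonisation, continue with slow flow of silicate-containing f/2 medium for three days at 18 to 20 °C under a daily light cycle.

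In Fiji, apply one threshold throughout and measure Area Fraction, which gives chlorophyll coverage. Average within each channel and repeat with three separate cultures.

Don't be surprised if the silicones hold more cells than glass, as Navicula often sticks well to them. If all three look alike, increase the shear stepwise and compare retention.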